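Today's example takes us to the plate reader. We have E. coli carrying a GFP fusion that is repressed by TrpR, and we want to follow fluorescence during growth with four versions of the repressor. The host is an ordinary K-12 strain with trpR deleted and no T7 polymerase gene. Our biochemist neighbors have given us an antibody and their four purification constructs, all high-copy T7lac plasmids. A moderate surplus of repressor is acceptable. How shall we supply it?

Most people would begin by moving the genes behind a promoter that E. coli recognizes, expecting nothing from the originals beyond a fixed leak. Yet these plasmids can make more of a scarce regulator than the chromosome does, and IPTG can adjust the amount. Perhaps the host polymerase transcribes through the lac operator. That explanation is untested, and we do not know how widely the behavior holds, but checking is quicker than a week of cloning.

So put the gifts straight into your strain. Lay out wells at 0, 3, 5, 10 and 15 micromolar IPTG, plus 100 and 1000 for the upper range. Collect parallel cultures at one density and blot them beside the undeleted parent, correcting for total protein.

Why blot when we have fluorescence? A bright well could mean either weak repressor or too little repressor. Give each version whichever dose equalizes the bands, then record your curves alongside empty-vector wells at the same doses. Remember that omitting IPTG does not remove the protein. Reclone if the bands are missing or refuse to change.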